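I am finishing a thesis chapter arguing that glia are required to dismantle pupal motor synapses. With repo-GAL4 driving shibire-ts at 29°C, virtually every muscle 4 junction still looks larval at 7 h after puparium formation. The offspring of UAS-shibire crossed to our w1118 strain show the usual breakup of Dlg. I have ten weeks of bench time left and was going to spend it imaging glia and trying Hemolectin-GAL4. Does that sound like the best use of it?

First find out what repo-GAL4 does when crossed to w1118. That genotype can show arrest at around half to two-thirds of junctions, so your nearly complete block might exceed the true baseline by only thirty-odd percentage points. Support for that range is narrow, and your stock could be clean, but the chapter depends on knowing.

This week, cross repo-GAL4 to w1118 and restart both existing crosses beside it. Cross Gliotactin-GAL4 to w1118 as well, so that you learn early whether it offers a lower baseline. Put Hemolectin-GAL4 aside, as it would need its own control too.

Maintain the vials at 18°C. As white prepupae appear, shift all genotypes to 29°C side by side and dissect at 7 h, noting developmental landmarks in case one group is simply slow. Stay with muscle 4 in A3. Call the postsynaptic side arrested if Dlg forms a continuous border around boutons and lacks filopodia. Call the presynaptic side arrested if HRP outlines two or more distinct boutons that remain joined. Do not merge these scores, because their background rates can differ.

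Next, take the higher of the two control proportions away from the experimental proportion. Resample pupae, keeping each one's junctions together, to get a confidence interval. Present this as excess arrest, without equating it to the portion of dismantling carried out by glia.

If repo-GAL4/+ is near zero, your original contrast holds. If it is high, further dissections will not widen the available range. Backcrossing would probably outlast your deadline, so change drivers. In either case, use the second round to seek confirmation with an independent driver that causes little arrest alone.

Schedule imaging for 2-5 h, before glial processes have largely withdrawn. Lingering processes also accompany driver-only arrest, so they cannot substitute for the control. None of these results would establish engulfment.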